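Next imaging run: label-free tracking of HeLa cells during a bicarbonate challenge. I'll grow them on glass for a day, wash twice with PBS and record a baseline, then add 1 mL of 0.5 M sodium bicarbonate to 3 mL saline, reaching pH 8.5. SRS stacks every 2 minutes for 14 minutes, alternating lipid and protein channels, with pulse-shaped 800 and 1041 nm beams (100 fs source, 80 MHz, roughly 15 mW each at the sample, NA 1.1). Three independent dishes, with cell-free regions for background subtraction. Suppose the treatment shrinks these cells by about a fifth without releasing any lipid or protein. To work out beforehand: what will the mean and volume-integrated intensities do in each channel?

At fixed laser power, background-subtracted SRS intensity is proportional to the concentration of the resonant bonds in the focal volume. The mean over a cell therefore tracks concentration, while the sum over its whole volume tracks the amount of material.

The addition gives 125 mM bicarbonate and raises osmolarity from roughly 300 to 450–475 mOsm/L, drawing water out and leaving lipid and protein behind. The shift to pH 8.5 should hardly affect their C–H stretching signals. Some spectral overlap between the channels will not alter the prediction either, because both components concentrate by the same factor.

If volume falls to 0.8 of baseline, mean intensity should rise by 1/0.8, or about 25%, in both channels. Volume-integrated intensity should stay essentially constant in both, since 1.25 × 0.8 = 1, and the lipid-to-protein ratio should be unchanged. I will segment the full cell afresh in each stack and normalise it to its own baseline, so that the mean follows the shrinking boundary.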